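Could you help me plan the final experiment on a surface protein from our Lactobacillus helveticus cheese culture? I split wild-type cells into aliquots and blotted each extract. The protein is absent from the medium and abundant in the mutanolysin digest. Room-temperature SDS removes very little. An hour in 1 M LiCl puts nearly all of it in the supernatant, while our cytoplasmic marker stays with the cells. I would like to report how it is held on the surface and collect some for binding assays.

You can describe this protein as non-covalently associated with the cell surface and collect it with LiCl. Fractionation becomes ambiguous when a protein resists every wash and appears only after wall digestion, because tight binding and covalent linkage then look alike. Yours comes off in salt, which does not cleave a covalent anchor, and the marker indicates that the cells stay intact. You do not need a sortase mutant or linkage analysis.

1. Grow fresh replicate cultures to the same stage as before. Record the optical density, pellet the cells and save the medium.
2. Rinse the cells in buffer and divide them into four equal aliquots.
3. Incubate one in 1 M LiCl at 42 °C for one hour and another in 0.5% SDS at 25 °C for 90 minutes. Give the third buffer alone. Digest the fourth with mutanolysin in 0.5 M sucrose with protease inhibitors.
4. Centrifuge and keep each supernatant. Digest the LiCl-washed pellet too, so that the figure shows how much protein is left behind.
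5. Load equal cell equivalents, calculated as optical density multiplied by culture volume. Probe for your protein and the cytoplasmic marker.
6. Scale up the LiCl wash for your binding assays. Dialyse the extract into assay buffer, check that the protein stays soluble, and assess its purity on a stained gel. Purify it further if other surface proteins have come along.

The weak SDS extraction does not alter the conclusion, since detergent and salt disrupt different interactions. The mutanolysin band is also expected, because dismantling the wall frees proteins that were bound to it.

In the paper, write, "The protein was released from intact cells by 1 M LiCl, indicating that it is not covalently bound to the wall."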